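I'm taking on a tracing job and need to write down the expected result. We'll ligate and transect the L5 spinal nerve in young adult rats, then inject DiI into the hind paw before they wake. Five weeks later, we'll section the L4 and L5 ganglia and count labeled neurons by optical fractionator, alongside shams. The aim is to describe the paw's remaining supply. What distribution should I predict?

Injury changes cell size, which would bias simple profile counts, but the fractionator counts cells independently of their size.

The timing needs more thought. The dye goes in on the day of the cut, yet it lingers, so it can report connections formed at any point over the following weeks. Interrupted axons spend those weeks growing, and a path that was closed at injection may be open by harvest.

The easy prediction is plenty of label in L4 and none in L5. If I commit to that, I'll probably dismiss bright L5 cells as leakage or failed surgery, discard good animals, and conclude that the paw is supplied only by spared neurons.

Rat L5 axons can actually sprout just above a tight suture, pass around it and re-enter the sciatic nerve. Conduction from that nerve returns by two weeks, and paw tracer can reveal a connection by three. At five weeks I should therefore predict labeled L4 neurons plus some labeled L5 neurons, probably fewer than in sham L5. I won't promise a number, because regrowth may depend on our surgical technique.

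Before removing each ganglion, I'll look at the ventral side of the ligature under the dissecting microscope for a strand, which may be translucent or already whitening. I'll count L5 fully even where the knot looks perfect. In separate rats at five weeks, I'll record from 30–50 µm L5 dorsal root filaments while stimulating the sciatic nerve and probing the paw, to see whether the traced connection works. The results table gets two columns, spared and regenerated.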